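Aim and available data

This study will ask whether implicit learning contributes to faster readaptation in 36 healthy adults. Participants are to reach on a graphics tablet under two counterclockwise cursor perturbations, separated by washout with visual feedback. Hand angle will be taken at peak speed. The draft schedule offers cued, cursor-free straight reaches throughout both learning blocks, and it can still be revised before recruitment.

The cued reaches will be removed. Such probes can show an early advantage at re-exposure despite a reduced aftereffect. Although this pattern has only marginal support from retrospective analysis, an advantage could not safely be interpreted as implicit savings.

Both perturbations will instead be 15° clamps that participants are told to ignore, lasting 100 four-target cycles and followed by 10 cycles without feedback. Pauses will be matched. After baseline subtraction, we will calculate paired differences for cycles 3–7, the final ten clamp cycles and the initial aftereffect cycle. We expect the aftereffect to decrease by around 3–5°. Late-washout angles that remain above baseline or rebound after rests will be reported as residual adaptation.

Because feedback during washout suppresses adaptation in its own right, the paired differences cannot isolate prior exposure. An additional randomized group will receive equivalent veridical practice before a single clamp. The primary test will compare that group's first exposure with the main group's second, using cycles 3–7 for rate and the initial aftereffect cycle for extent.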